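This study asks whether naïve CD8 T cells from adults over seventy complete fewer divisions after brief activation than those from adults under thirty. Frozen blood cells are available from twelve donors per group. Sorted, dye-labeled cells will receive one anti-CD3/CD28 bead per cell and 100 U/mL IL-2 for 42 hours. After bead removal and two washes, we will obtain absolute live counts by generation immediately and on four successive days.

The primary analysis will use cells replated with 31.6 U/mL IL-2 together with anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL). Blockade limits the influence of each donor's own IL-2, but alone it leaves too few survivors for dependable late estimates. With CD25 blocked, the supplement should preserve cells without prolonging division, despite exceeding the antibodies' neutralizing capacity.

We will convert the count N_i in generation i to C_i = N_i/2^i. Each donor's endpoint will be the highest daily value of Σ(i × C_i)/ΣC_i, compared between age groups.

Because the recipe rests on one laboratory's work, both age groups will first be piloted against antibodies-only wells. We will require higher late ΣC_i, similar Myc loss, and matching mean division numbers wherever both conditions retain enough cells. Extra division will prompt a lower IL-2 dose.

Survival, defined as ΣC_i relative to baseline, will be reported for supplemented, antibodies-only, and plain-medium cultures. An age difference confined to plain medium will require supernatant IL-2 and surface CD25 measurements before interpretation.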